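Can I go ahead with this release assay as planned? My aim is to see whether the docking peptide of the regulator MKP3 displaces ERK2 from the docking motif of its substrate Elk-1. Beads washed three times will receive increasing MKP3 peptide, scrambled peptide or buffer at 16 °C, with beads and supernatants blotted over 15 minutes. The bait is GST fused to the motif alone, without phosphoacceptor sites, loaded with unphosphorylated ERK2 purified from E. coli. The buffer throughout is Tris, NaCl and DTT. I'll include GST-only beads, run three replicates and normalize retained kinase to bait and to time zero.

An ERK2 molecule on these beads is held by one short docking motif, so it will repeatedly let go and rebind nearby bait. Each of the three washes carries off some of the molecules that happen to be free. Low retention is a risk with such a modest affinity, but densely loaded beads favor recapture, and your time-zero sample beside the GST-only beads will already show how much specifically bound kinase remains.

Once the final buffer is added, some ERK2 will drift into the supernatant through dilution alone. That also happens in the buffer and scrambled-peptide tubes, so it cannot explain extra release that grows with MKP3 peptide concentration. If the peptide occupies the surface that Elk-1 needs, a departing kinase can no longer rebind and stays in solution. This may be largely complete by the first sample, even at 16 °C. You would then have no release rate, but you would still have shown displacement in the sense of competition, which does not require the peptide to pry the complex apart.

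During those 15 minutes, a kinase might also phosphorylate its bait and leave for that reason. Here there is no ATP or magnesium, the ERK2 is unactivated, and the bait has no acceptor sites. Dephosphorylation is equally excluded, since the docking peptide has no catalytic domain and ERK2 has no phosphate to lose. DTT guards against disulfides tethering the partners together. At the final separation, lost beads or shed bait could mimic release, but normalizing to bait corrects for that, and blotting the supernatant shows whether the missing kinase actually moved into solution.

The plausible ways for ERK2 to leave the beads without specific competition are thus either absent from the reaction or measured by your controls. Go ahead as planned.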